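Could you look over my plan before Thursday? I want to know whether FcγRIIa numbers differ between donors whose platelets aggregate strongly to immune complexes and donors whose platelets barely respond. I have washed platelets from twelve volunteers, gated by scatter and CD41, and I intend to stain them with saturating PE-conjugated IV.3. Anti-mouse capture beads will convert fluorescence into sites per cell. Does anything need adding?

Your plan can go ahead as written. The concern with saturating IV.3 is that it can also bind FcγRIIb, so cells carrying both receptors, such as basophils, need unlabeled aglycosylated 2B6 in every measurement tube. You are measuring platelets, which lack FcγRIIb, so that block would have nothing to cover.

1. Titrate IV.3 on both platelets and beads, and choose a concentration that saturates both.
2. Stain each donor's platelets, and include a fluorescence-minus-one tube without IV.3.
3. In each run, stain the beads at the same IV.3 concentration and acquire them with the same PE settings.
4. Fit log binding capacity against log fluorescence, convert the platelet signals, and subtract the converted background.
5. Compare your donor groups in antibody-binding sites per platelet. Bivalent binding means that this can undercount receptors by up to twofold.

Laboratories disagree about how much IV.3 cross-reacts. If you later extend the work to leukocytes, check it by staining B cells with and without 2B6. The answer will not affect these platelet counts.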